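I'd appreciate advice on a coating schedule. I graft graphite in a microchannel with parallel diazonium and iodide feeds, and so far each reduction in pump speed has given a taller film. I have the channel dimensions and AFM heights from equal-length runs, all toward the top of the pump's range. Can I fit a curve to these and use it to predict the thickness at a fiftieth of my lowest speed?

Your heights reflect the radicals that survived long enough to attach. At high speeds, easing off improves mixing and radical supply. With longer residence, the iodine formed alongside those radicals builds up and appears to remove them. Your curve would miss that downturn and could promise two or three times the film you actually get.

Convert each setting to residence time by dividing channel volume by the sum of both feeds. Then lower the flow in roughly threefold steps, leaving run length unchanged, until height drops. A few tenths of a second is a plausible place for the maximum, though support for that figure is limited and your channel may differ. Always measure the same location, scratching down to graphite if necessary. Check downstream too, since a film that crests and then tapers suggests you should stop slowing.

Adopt whichever flow measured best, even if you cannot complete the series, and gain the remaining thickness through time, allowing an hour or more. Go slower, with a long run, only if avoiding holes is your priority.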